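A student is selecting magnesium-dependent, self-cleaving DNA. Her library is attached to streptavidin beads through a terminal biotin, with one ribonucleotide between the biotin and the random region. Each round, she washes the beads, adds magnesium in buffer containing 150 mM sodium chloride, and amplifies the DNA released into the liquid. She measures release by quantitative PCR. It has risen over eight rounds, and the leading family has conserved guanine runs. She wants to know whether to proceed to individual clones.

**Question 1. Do the salt and guanine runs give her reason to change the selection?**

No. That combination causes trouble when product is collected by its position on a urea gel. Cations carried into the loading buffer can fold intact guanine-rich strands, which then travel with shorter DNA and get excised. Her DNA is collected by release from beads and counted by PCR, so gel mobility plays no part. A strand that merely becomes compact keeps its biotin and stays attached. She has no need to add desalting and heating, and guanine runs occur in real catalysts too.

**Question 2. How should she read the increase in release?**

She should read it in the usual way, as evidence that cleaving sequences are being enriched, subject to the ordinary control for leakage from beads. She splits washed beads into equal portions and incubates them for the same time with and without magnesium. For each, she divides the DNA released by the DNA initially bound. She then subtracts the value without magnesium from the value with it. A difference well above that of the starting library supports moving on.

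**Question 3. What steps should she take with the clones?**

First, she picks a few members of each abundant family, including the guanine-rich one, and prepares them with the biotin and ribonucleotide. Second, she binds each to beads and washes until background release is low. Third, she adds magnesium and samples at several times, separating the liquid promptly and quenching with excess EDTA. Fourth, she subtracts background and fits the released fraction to F(t) = A(1 − exp(−kt)), where A is the plateau and k is the observed rate constant. Finally, she takes the clones with the best rates and plateaus forward for routine characterization. Nothing here calls for restarting the selection.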